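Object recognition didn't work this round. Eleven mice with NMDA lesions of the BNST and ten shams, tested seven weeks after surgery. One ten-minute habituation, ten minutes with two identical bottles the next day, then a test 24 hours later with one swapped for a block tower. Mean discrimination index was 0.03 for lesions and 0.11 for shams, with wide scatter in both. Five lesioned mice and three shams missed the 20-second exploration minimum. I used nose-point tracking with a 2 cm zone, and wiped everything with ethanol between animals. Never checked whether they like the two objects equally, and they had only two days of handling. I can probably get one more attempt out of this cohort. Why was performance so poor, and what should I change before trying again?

Most likely the mice were too wary to explore enough to learn. Eight of 21 missed criterion, and indices based on a few seconds are noisy. With shams also near chance, you can't infer a lesion effect. The demanding 24-hour delay comes next, followed by object bias and tracking error.

First, hand-score several videos blind, counting directed sniffing but not climbing. Wall hugging suggests anxiety, a consistent preference for or avoidance of the tower suggests bias, and disagreement with the software means rescoring everything. Also watch for head nodding, forelimb jerks or long immobile spells, since BNST lesions may cause seizures that suppress exploration, though that wouldn't explain the shams. If you see these, or only lesioned mice still explore poorly after habituation, tell your vet and record video and EEG in the arena before retesting.

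Wait about two weeks, handling daily for the last week, then give three daily ten-minute habituations at 15 to 20 lux. Let the ethanol dry completely between animals. Use entirely new objects that are similar in size and hard to climb, check for equal preference in spare mice, and counterbalance novel object and side.

Train each mouse to 20 seconds of total exploration, capped at ten minutes, then test for five minutes after one hour. Set exclusions beforehand, and confirm that shams score above zero before comparing groups.

Pilot this on spare mice before spending your last attempt. If 24-hour memory is the real question, keep that delay only if the pilot succeeds with it. If exploration stays low, use Y-maze spontaneous alternation, accepting that it measures working memory instead.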